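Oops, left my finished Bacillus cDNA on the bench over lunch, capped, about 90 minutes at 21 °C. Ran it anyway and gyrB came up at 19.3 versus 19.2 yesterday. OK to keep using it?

Yes, keep using it. cDNA is much more stable than RNA, and 90 minutes in a capped tube at 21 °C won't harm it. A difference of 0.1 cycles is within normal variation between runs, so your gyrB result agrees, and you can keep today's data too.

Give the tube a quick spin and put it back at −20 °C. If you'll be using it often, make a few aliquots to limit freezing and thawing.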